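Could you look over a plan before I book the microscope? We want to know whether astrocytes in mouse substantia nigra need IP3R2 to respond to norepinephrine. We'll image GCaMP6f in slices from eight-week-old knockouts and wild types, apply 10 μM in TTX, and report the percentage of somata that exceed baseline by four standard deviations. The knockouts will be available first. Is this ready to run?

Your readout sorts cells into two bins, which suits a deletion that switches the response off. If another route carries part of the signal, though, weakened cells still clear the threshold and land in the same bin as normal ones.

That can happen next door, in the ventral tegmental area. Roughly 90% of knockout somata there can still respond, probably through other IP3 receptors, with a steady elevation about a third as high as the large wild-type oscillations. The evidence is thin, and for the nigra it is only a suspicion. But if your cells behave similarly, you'll get two close percentages and overlook most of what IP3R2 contributes.

I would make two changes. Run a wild-type pilot before spending the knockouts, because even in the tegmental area labs get conflicting results, from nearly universal activation at 10 μM to nothing obvious at 40 μM, with no established explanation. If your pilot is flat, try hippocampal astrocytes to check that the drug and imaging work.

Once wild types respond, make maximum ΔF/F0 and area under the curve your main outcomes, using a fixed pre-drug baseline and the first minute after onset. Overlay traces from the two genotypes to see whether nigral knockouts are silent, unchanged, or responding with a smaller rise of a different shape.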